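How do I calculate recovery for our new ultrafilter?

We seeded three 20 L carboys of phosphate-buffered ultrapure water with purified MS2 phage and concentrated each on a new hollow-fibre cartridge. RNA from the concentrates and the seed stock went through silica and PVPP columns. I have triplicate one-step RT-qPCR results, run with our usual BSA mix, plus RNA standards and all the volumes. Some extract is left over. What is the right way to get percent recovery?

**Best answer:** Use the ordinary standard-curve calculation and keep your mix.

This workflow needs more care when it is applied to environmental water. Ultrafiltration then concentrates humic substances, some survive both columns, and BSA may do little to restore the RNA signal. In that case you would also add T4 gene 32 protein at 25 ng/µL. Your carboys held buffered ultrapure water and purified phage, so there was no humic material to concentrate.

1. Confirm that the no-template controls are negative and that the replicates agree.

2. Fit the standards to Ct = m × log10(copies) + b. Efficiency is E = 10^(−1/m) − 1, and roughly 90–110% is customary.

3. Convert each sample within the standard range using copies per reaction = 10^((Ct − b)/m).

4. Multiply by the final extract volume divided by the template volume. Then multiply by the total concentrate volume divided by the volume extracted. Include any dilution factors. This gives total copies recovered.

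5. Calculate the copies added to each carboy in the same way, using the seed extract and the volume of stock added.

6. Calculate percent recovery as 100 × copies recovered / copies added. Report all three values with their mean and spread.

7. Complete the routine control by spiking equal amounts of MS2 RNA into leftover extract and clean water, well above the amount already present. Subtract the water Ct from the extract Ct. A delay within about two cycles passes the conventional limit, although a smaller consistent delay can still bias recovery. If it fails, look for extraction reagent carryover, then dilute or repurify and retest.

Label the result as recovery from buffer. If you later move to field water, compare spiked extracts with and without gene 32 protein, because the evidence for it is limited and differs between labs.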